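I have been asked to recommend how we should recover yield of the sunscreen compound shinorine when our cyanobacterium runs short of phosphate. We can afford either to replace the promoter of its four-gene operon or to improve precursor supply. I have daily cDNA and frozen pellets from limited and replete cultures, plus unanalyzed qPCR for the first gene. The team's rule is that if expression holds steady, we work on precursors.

That decision needs all four genes. A steady first transcript would tell me about that gene only, since co-transcribed neighbors can fall or rise under the same stress. We could spend months feeding precursors to a pathway whose last step is turned down.

I'll assay each gene on every sampling day, plot limited versus replete fold changes with confidence intervals, and set them beside shinorine per cell from the pellets. I can call expression steady only if every interval excludes a meaningful change. How often genes diverge is unclear, so I'll check ours before recommending anything.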